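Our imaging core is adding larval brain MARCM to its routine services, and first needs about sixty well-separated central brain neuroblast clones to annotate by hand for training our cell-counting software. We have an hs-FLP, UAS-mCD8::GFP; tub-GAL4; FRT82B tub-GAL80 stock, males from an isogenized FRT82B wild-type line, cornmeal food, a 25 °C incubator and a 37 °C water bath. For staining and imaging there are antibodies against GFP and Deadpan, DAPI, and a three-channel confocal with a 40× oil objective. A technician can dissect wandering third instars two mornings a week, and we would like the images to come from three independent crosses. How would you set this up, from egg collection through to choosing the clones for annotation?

Your stocks suit the job, and the main thing to get right is how many neuroblasts are dividing when FLP appears. Most central brain neuroblasts are quiescent at hatching, so a very early shock favours the few that keep cycling, notably those of the mushroom body. A very late one risks small, dim clones because inherited GAL80 has too little time to clear. Shocking about a day after hatching catches reactivating neuroblasts and leaves three days for growth and labelling.

Much more heat would produce touching clones and kill larvae, while much less would leave many brains empty. You have room between those extremes, since there are about a hundred neuroblasts per lobe and you can simply skip crowded lobes. Occasional clones from leaky FLP matter little, because you are counting cells without dating their birth. Even at one usable clone per two brains, which is a cautious guess, you need only about 120 brains.

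Set up three separate crosses, each with about thirty virgins from the MARCM stock and fifteen FRT82B males. Collect eggs for four to six hours on yeasted cornmeal at 25 °C, aiming for around fifty larvae per vial. About 48 hours after laying, submerge the vials to above the food line at 37 °C for one hour, then return them to 25 °C. Time collections five days before each dissection morning. Fix wandering larval brains in 4% formaldehyde for twenty minutes, stain for GFP and Deadpan with DAPI, mount with spacers, and take 40× stacks at steps of about 1 µm or finer through each whole clone. From each cross, annotate about twenty central brain clones that lie fully within the stack, touch no other clone, and contain one large Deadpan-positive neuroblast with its adjoining GFP-positive progeny.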